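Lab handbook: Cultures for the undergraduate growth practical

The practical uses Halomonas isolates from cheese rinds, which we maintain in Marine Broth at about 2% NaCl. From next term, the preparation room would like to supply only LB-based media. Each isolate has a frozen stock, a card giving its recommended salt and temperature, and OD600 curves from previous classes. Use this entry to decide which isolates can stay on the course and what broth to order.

The salt figure on each card comes from growth in one particular medium. In LB, Halomonas often needs more, so copying that figure excludes usable isolates.

1. Order 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, counting premixed salt. This 8% broth should recover roughly three quarters of low-salt isolates that fail in LB at their card value.
2. Prepare a 2% version as the fallback, because some isolates prefer it.
3. Preculture in each at 28 °C or 37 °C, whichever is nearer the card temperature. Include Marine Broth to reveal dead stocks.
4. Allow 14 days from frozen stock, because revival can be slow.
5. Follow replicates from OD600 0.05 to stationary phase against matching blanks. Compare both rate and maximum density, since similar rates can hide different yields.
6. Subculture in the chosen broth to exclude carryover, then record medium and NaCl together.

Isolates failing both versions stay in Marine Broth. Write a nutrient requirement on a card only when adding that nutrient restores growth.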